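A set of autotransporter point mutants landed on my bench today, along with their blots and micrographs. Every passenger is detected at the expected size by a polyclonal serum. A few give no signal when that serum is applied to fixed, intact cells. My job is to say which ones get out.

Ordinarily I would read dark cells as failed export, but one substitution can apparently refold an exported passenger and hide its epitopes, even from a polyclonal serum. Denaturation exposes epitopes, so a normal Western cannot exclude this. I need independent evidence. I will shave unfixed cells with proteinase K and blot them, checking that a protease-sensitive periplasmic control survives, and also stain for a tag placed away from the mutation. Exposure means export. A defect requires both tests to be negative, no shedding, and digestion after permeabilization.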